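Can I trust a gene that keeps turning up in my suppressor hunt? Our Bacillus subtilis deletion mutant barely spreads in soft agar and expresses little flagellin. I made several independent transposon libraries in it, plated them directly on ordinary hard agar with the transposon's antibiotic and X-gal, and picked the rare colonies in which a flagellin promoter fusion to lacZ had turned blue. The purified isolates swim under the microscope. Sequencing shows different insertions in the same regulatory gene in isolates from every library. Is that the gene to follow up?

Yes, make it your leading candidate.

Recurrence can mislead when suppressors are collected from spreading edges after days in soft agar. That procedure rewards anything that speeds spreading, even in normal cells, so a gene can be hit in every isolate without correcting the original defect. In that setting you would also sequence wild-type isolates selected in the same way.

Your isolates, however, were picked by color on hard agar. They never competed to reach an edge, and the antibiotic selected only for carrying the transposon. There was no reward for faster spreading, so wild-type edge isolates would control for something your cells never experienced. Different insertions from independent libraries are good evidence that disrupting this locus restores reporter expression.

Carry on with the usual checks. Move two of the insertions into a fresh copy of the deletion mutant, and confirm that blue color, flagellin production and swimming travel with the marker. Then make an in-frame deletion and complement it, because a transposon can also alter the expression of neighboring genes.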